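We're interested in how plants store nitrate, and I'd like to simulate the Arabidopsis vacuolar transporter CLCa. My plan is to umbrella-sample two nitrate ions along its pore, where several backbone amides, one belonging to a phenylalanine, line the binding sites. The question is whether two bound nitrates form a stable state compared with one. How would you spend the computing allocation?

Spend a little first on the side chains behind those amides. In bacterial CLC-ec1, restraining F357 χ1 near −160° gives a two-chloride minimum that is lacking at −70° or in short, free windows. That is established for CHARMM36 with E148 protonated and out of the pore, so CLCa has to be checked.

Plot each coordinating residue's torsions window by window. Choose windows spanning two bound nitrates, one bound nitrate, entry and exit, and relaunch them from each rotamer with the torsion free. Duplicate one start with different velocities.

If changing the rotamer alters the mean nitrate forces more than changing velocities does, sampling is incomplete. That tells you nothing yet about stability. Build a restrained map for each rotamer and a torsional profile for each occupancy. Then try adding the torsion as a biased coordinate, converge from each start, and integrate it out to weight the rotamers.

If populations and forces match, leave the torsion free in those tested windows. Wherever they disagree, fund explicit torsional sampling before you call the pair stable.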